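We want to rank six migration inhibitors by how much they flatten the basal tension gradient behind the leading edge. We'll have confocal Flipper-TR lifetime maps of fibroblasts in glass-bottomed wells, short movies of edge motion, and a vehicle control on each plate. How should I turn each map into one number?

Take care at the boundary, where your chosen surface meets another. Unresolved material nearby adds a signal that can outlast the one you care about. Biofilm imaging has this trouble: settled bacteria are counted as attached, so badly adhering mutants look only mildly impaired.

Your extra material is unadhered upper membrane, which reads about 0.25 ns higher than membrane on glass. Including the outline could make even a complete inhibitor look partial.

The outer 1–2 µm stays high without any protrusion, probably for this reason, so use the slope of the long decline beyond it. Identify fronts and rears from the movies, and average lifetime in 0.5 µm distance bins. Start each front fit at the distance where the pooled rear profile flattens, trying 2–3 µm, and stop near 10 µm. Rank the slopes using one window for all six drugs.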